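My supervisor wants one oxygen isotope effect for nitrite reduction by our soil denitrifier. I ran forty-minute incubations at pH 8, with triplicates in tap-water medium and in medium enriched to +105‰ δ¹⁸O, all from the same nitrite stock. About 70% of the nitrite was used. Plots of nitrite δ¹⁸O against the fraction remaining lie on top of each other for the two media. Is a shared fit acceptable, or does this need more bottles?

A shared fit is fine, and you have enough bottles to do it.

The case that calls for more work is a culture that rapidly trades oxygen between nitrite and water. Nitrite in the enriched medium then climbs towards the water's value, and any shortcoming in the exchange model can turn up as an isotope effect that changes with enrichment. You would want intermediate waters and individual fits before trusting a pooled number.

Your overlapping curves settle that question. The media differ by roughly 110‰, so exchanging even a few percent of the nitrite oxygen would have separated them by a few per mil. Because the overlap is in the raw measurements, with live cells present, it shows that exchange was negligible during your runs.

Take f as the fraction of nitrite remaining, and regress δ¹⁸O on −ln f using all six bottles. The slope is your isotope effect, with positive meaning that light nitrite reacts faster. Account for repeated sampling of each bottle in the error estimate, and mention in your methods that the two media agreed.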